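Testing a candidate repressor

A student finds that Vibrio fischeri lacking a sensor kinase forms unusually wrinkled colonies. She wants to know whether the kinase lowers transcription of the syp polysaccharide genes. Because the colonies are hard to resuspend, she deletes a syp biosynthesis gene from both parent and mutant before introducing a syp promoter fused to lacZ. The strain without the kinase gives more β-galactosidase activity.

Her result so far applies only to cells that cannot make the polysaccharide. A biosynthetic deletion can magnify a regulator's otherwise negligible effect, so sharing it between strains does not guarantee a fair test. How often this happens is unknown. She should measure the reporter with and without the kinase in both the intact and deleted backgrounds, growing all four strains together as colonies. She should homogenize whole colonies and, if lumps remain, normalize every strain to lysate protein. Only a meaningful difference in the intact pair supports repression in normal biofilms.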